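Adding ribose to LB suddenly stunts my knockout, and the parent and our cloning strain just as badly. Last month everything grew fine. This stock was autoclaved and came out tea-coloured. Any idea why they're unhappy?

The autoclaved ribose is almost certainly the culprit. Ribose is a particularly reactive reducing sugar, and heating breaks it down into furfural, reactive carbonyls and acids that inhibit growth. The tea colour is evidence of that breakdown, and three strains suffering equally points to the medium rather than your knockout.

Discard the stock and any medium made with it. Dissolve fresh D-ribose at 20% (w/v) in water without heating, pass it through a 0.22 µm filter, and keep it at 4 °C, or in aliquots at -20 °C for longer storage. It should be colourless or nearly so. Add it to LB after autoclaving and cooling, to about 50 °C for agar, since ribose browns even faster when heated with peptides. A final concentration of 0.2 to 0.4% suits most purposes.

To confirm, grow the parent in plain LB, LB with the old stock and LB with the filtered stock, using the same starter and ribose concentration. Keep a little of the brown stock for this. You should see the difference within three or four hours, and if only the old stock inhibits, you're done.

If fresh ribose also inhibits, check your dilution against last month's notes and measure the pH of the stalled culture. LB is poorly buffered, so acid from sugar metabolism can stop growth early after a normal start. Dropping to 0.2% ribose, improving aeration or adding 50 to 100 mM MOPS at pH 7.2 should fix that. If the powder itself is yellow or sticky, use a new bottle. If plain LB is poor too, remake the LB.

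Repeat any knockout comparisons made with the brown stock, starting from fresh colonies, because both the stress and the lost ribose could have distorted them.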